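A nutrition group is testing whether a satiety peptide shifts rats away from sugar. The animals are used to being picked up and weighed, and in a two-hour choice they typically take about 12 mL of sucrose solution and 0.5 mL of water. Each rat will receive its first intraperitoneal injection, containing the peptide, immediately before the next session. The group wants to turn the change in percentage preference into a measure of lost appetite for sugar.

The peptide session is also the rats' first injection. In handled mice, an unfamiliar injection can itself increase water drinking while sparing sucrose intake. Whether rats respond similarly needs checking with vehicle.

Let S and W be drip-corrected sucrose and water intakes, so preference is P = 100S / (S + W). If injection adds water E, then

P′ = 100S / (S + W + E).

Dividing through by S shows that preference depends only on the ratio of water to sucrose. Quadrupling water is therefore indistinguishable from cutting sucrose by three quarters. Here, a hypothetical E of 1.5 mL takes preference from 96% to 86% with no sugar forgone.

Isolating the peptide's effect requires E to approach zero. Since E appears only after injection and leaves S alone, it must be tracked through water intake on injected days. Record three or four uninjected sessions, then inject vehicle before daily sessions until dosing, because alternate-day injections may leave E intact. Three consecutive sessions with water and preference in their original ranges is a provisional criterion. Use these as baseline, retain concurrent vehicle controls, and analyze S and W separately.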